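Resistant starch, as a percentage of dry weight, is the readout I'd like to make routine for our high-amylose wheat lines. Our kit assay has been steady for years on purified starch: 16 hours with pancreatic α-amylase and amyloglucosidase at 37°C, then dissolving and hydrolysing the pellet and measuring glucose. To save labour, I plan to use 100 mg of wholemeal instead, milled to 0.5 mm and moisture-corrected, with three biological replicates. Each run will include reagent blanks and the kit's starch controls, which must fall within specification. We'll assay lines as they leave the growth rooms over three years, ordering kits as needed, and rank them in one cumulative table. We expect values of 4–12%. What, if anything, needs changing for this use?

The signal looks comfortable: 4–12% of 100 mg is about 4–12 mg of resistant starch, which gives plenty of glucose. Wholemeal is only around 60% starch, so you're giving the enzymes less substrate than before. Free sugars should leave in the washes, and amyloglucosidase won't release glucose from the bran's cellulose. Particle size affects digestion, but you've fixed the milling screen, and you've covered moisture.

What else comes in with the flour, though? There's roughly 12 mg of protein, some of it wrapped around starch granules, and a few percent of it belongs to the α-amylase inhibitor family. Call that a few tenths of a milligram, or around ten nanomoles. If your digest uses tens of milligrams of crude pancreatic powder, with perhaps a percent being amylase, that's also several nanomoles. Not all those inhibitors act on the pancreatic enzyme, but I can't assume it's in large excess.

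Would sixteen hours make up for that? Not necessarily, because resistant starch is whatever remains when the clock stops, and high-amylose granules can still be slowly digesting then. Pancreatic preparations also carry proteases, which can open up the protein matrix and attack the inhibitors. So your result may now depend on a side activity that hardly mattered with purified starch, and kits matched for amylase needn't be matched for protease.

Within one lot, that could be a perfectly consistent measurement. But you'll use several lots over three years, each on different lines. If one digests just 1 mg more of the 60 mg of starch, the result drops a whole percentage point, an eighth of your expected range. I don't know that the shift will be that large, but your checks could easily miss it. Blanks and starch controls lack the wheat matrix, and replicates assayed together share the bias. In the cumulative table, it would look like a difference between lines.

So I'd switch to wholemeal with two additions. Put a low and a high resistant starch wholemeal in every run, from single batches frozen in enough sealed aliquots for all three years. Then overlap each old and new kit lot on those references and several lines, correcting any consistent shift before merging the rankings.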